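Two days of annealing can leave a subtractive hybridization with no library at all. The method enriches DNA sequences that distinguish two samples, through two successive pairing steps. A longer first step sharpens enrichment, but leaves so few single strands that the second stalls unless conditions are changed. In general, intensifying a useful treatment also intensifies its side effects.

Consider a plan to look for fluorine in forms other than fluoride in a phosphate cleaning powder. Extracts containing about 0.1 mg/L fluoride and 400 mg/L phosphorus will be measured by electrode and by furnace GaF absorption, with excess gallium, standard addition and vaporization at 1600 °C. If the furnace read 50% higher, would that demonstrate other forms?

Vaporization, like the prolonged annealing, is carried to where side effects may dominate. Temperature replaces time, but the penalty here is false signal. Phosphate's spectrum overlaps the GaF line and strengthens with heat, and standard addition cannot subtract it. That alone could account for the supposed extra fluorine.

GaF should be formed with no more heat than it needs, because the surplus promotes interference. Scan from 1000 to 1600 °C and work just above the GaF maximum, usually at 1300 °C. A bias near 20% can remain, so dilute further if structured background persists, and measure a fluoride standard with and without matching phosphate before interpreting any gap.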